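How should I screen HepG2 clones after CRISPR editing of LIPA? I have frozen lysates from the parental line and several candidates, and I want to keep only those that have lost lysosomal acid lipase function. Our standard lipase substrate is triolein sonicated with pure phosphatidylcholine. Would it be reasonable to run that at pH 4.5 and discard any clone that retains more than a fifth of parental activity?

Replace a quarter of the phosphatidylcholine with phosphatidylinositol before screening. Use 45 µM total phospholipid for 300 µM triolein, optionally supplemented with 17 µM bis(monoacylglycero)phosphate. Your target enzyme depends on a negatively charged surface for full activity. Without one, the parental signal is weakened while any other acid lipases can keep working, and you risk discarding good clones. Knockout liver material can even look normal on plain phosphatidylcholine, which is better kept for investigating those other enzymes.

Next, replace your cutoff on total activity with a test of inhibitor sensitivity. Assay each lysate with vehicle and with 20 µM Lalistat 2, matching protein and detergent. The difference estimates lysosomal acid lipase activity and should be near zero in a null clone. Record the resistant rate separately, and check whether 20 µM orlistat removes most of it.

The evidence for normal-looking knockouts is slim and concerns mouse liver. HepG2 cells may have a different background, so first try both emulsions on parental cells and a sequence-confirmed null.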